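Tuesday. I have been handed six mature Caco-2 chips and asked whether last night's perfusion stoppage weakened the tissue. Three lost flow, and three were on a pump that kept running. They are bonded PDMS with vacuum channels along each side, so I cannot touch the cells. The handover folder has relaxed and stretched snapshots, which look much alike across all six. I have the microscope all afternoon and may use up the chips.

I must time each chip's recoil with its cells, then again after trypsin removes them, leaving the pneumatics untouched. Those snapshots mostly reflect PDMS stiffness, whereas even soft epithelium can delay recovery by a few tenths of a second.

I'll vent suddenly from a steady 10% stretch, film six seconds at 20 fps and fit the post-jump strain to ε_rest + A·exp(−t/τ_c). A retardation time τ_c near the stripped value would suggest injury. This hasn't worked in every lab, so my perfused chips must clearly exceed their own baselines before I believe it.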